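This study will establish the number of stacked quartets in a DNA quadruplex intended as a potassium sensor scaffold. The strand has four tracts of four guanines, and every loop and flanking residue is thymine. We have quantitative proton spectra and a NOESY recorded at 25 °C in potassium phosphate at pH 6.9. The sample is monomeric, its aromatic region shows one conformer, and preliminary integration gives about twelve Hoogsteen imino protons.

A neutral spectrum can understate the quartet count when loop cytosines pair over an outer quartet. Exchange between protonated and neutral pairs can erase that quartet's imino signals, and the folded sample must then be examined across a pH range extending below 6. This strand contains only guanine and thymine. It cannot form a C•C pair, and its thymines do not protonate near neutrality. We will therefore analyze the existing pH 6.9 data without a titration.

After baseline correction, we will measure the total Hoogsteen imino area, A, excluding any signals assigned to thymine. We will average the areas of resolved single guanine iminos to obtain a and calculate the number of quartets as A/(4a). Integration ensures that coincident resonances contribute fully.

We will then trace the cyclic H1–H8 NOEs around each quartet, using site-specific nitrogen-15 labels only where overlap prevents assignment. If twelve protons form three closed cycles, we will report three quartets, with the remaining four guanines lying outside the quartet core.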